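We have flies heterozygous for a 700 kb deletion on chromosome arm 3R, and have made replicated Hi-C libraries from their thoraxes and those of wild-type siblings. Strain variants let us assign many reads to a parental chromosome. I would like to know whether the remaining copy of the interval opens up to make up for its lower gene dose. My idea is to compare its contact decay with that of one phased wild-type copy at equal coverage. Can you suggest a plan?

Hi-C reads arise when nearby DNA segments are crosslinked and ligated. In flies, homologs lie together, so even reads from one haplotype record a shape adopted beside a partner. Your remaining copy has lost that partner. It may bend more freely and show shallower decay with no chromatin change, which makes phased wild-type reads an unreliable baseline.

First, equalize raw cis coverage, balance, and fit log median contact against log separation over a linear range well inside the interval. Compare with the siblings and with similarly sized two-copy regions.

Then, most importantly, simulate two semiflexible polymers tethered along their length, and rerun the dynamics with the interval deleted from one copy and the flanks still tethered. Keep chromatin states fixed. The slope change over a few hundred trajectories estimates the effect of pairing loss alone. You need this exact geometry, because flattening is predicted for whole chromosomes and is untested for short intervals.

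Finally, check whether inactive stretches also flatten, as lost pairing would predict. Claim compensatory opening only with support from expression or accessibility data.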